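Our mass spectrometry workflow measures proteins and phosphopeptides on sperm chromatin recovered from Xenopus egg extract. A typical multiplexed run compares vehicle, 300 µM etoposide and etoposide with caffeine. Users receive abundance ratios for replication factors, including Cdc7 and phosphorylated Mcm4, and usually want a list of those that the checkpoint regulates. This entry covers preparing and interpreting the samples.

1. Start with sperm alone in extract at 23 °C, and introduce etoposide after about 30 minutes, when microscopy confirms nuclei. Earlier exposure traps topoisomerase II during decondensation and yields stunted nuclei with less Cdc7. The spectrometer would record that checkpoint-independent loss as readily as true regulation.
2. Pilot additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, harvesting at the same time after sperm addition. Experience varies across laboratories, so check nuclear size, topoisomerase II and Cdc7 before booking the instrument.
3. Verify checkpoint activation independently in late-treated samples. Cdc7 normally outpaces the PP1 phosphatase recruited by the checkpoint, so Mcm4 phosphorylation can remain high during signalling.
4. Normalise Mcm4 phosphopeptides to total Mcm4, so that binding changes are not mistaken for phosphorylation changes.
5. Annotate caffeine rescue for each measurement individually. After early dosing, phosphorylation may recover while Cdc7 remains depleted. List these as separate effects, and note that the phosphorylation loss probably depended on both the kinase shortage and the checkpoint.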